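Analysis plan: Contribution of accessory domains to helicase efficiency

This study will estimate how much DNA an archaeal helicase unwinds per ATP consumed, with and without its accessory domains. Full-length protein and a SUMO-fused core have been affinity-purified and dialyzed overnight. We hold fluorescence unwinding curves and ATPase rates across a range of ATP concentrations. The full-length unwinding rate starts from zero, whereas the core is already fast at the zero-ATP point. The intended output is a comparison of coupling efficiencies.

Before fitting anything, we will establish whether the core's zero-ATP point is really free of nucleotide, using absorbance and a retest after longer dialysis. A truncated motor can apparently remain loaded after a purification that leaves its parent clean. Subtracting that point as background could then remove real motor activity, while accepting it could credit the core with unwinding at no cost. Either choice would distort the efficiency comparison.

**Initial measurement.** Each construct's A260/A280, denoted R, will be read against its own dialysis buffer. We will treat about 0.6 as typical of protein and values approaching 1 as suggesting nucleotide or nucleic acid.

**Estimated load.** Nucleotides per subunit will be calculated as n = ε(R − 0.6)/(15,400 − 2,300R), with ε the molar extinction coefficient at 280 nm including all tags. This attributes the whole excess to adenine nucleotide. We will compare n times the protein concentration with the DNA concentration.

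**Depletion.** Dialysis will continue with fresh buffer until R is stable near 0.6. SDS-PAGE will verify recovery and integrity. A persistently high R will trigger nucleic acid testing.

**Decision rule.** Starting and depleted stocks will be assayed at one protein concentration in the presence and absence of ATP. If depletion makes unwinding ATP-dependent, we will repeat both titrations with depleted protein and derive efficiencies only from those data. Stocks inactive under both conditions will be considered damaged and replaced.

**Specificity.** An identically prepared Walker A lysine-to-alanine core should be inactive if the motor is responsible. Gels will verify strand separation. Activity that persists despite depletion or mutation will suspend the comparison while we examine nucleases and melting by single-strand binding.

**Reporting.** Restored dependence will be described as consistent with co-purified nucleotide. Precedent is sparse, and we will claim neither ligand identity nor complete removal without chromatography or mass spectrometry of denatured material. Attributing differences to the missing domains will also require constructs with matching tags.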